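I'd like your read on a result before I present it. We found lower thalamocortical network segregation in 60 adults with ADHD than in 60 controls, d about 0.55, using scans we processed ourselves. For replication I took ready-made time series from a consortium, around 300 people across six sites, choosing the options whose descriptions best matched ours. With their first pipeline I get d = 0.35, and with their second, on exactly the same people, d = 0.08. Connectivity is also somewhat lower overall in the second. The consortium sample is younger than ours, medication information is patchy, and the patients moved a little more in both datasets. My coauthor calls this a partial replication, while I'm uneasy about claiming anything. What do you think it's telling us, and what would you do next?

I'd call it inconclusive, because the replication depends on processing. With identical participants, age and medication can't by themselves explain 0.35 versus 0.08, though they could contribute to the drop from 0.55.

My best bet is that the second pipeline removes more shared signal, through global signal regression or stronger nuisance correction, whatever its description says. That would lower connectivity and could remove either motion artefact or a real group difference. Next I'd suspect filtering, since a labelled filter may never have run, then different thalamic masks or region ordering.

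Plot edge distributions and power spectra for all three versions. Edges centred near zero suggest global regression, and power should drop sharply above the stated upper cutoff. If filtered and unfiltered downloads exist, subtract them: zero means the option did nothing. If filtering differs, match it and see how much gap survives, though alone it's unlikely to explain a large one. Confirm against the scripts, then rerun your own data with and without the differing step. If your effect also collapses, you have a likely explanation. Examine within-network and between-network connectivity separately, since segregation ratios are sensitive to baseline shifts and negative edges.

Then compare each pipeline's association with mean framewise displacement, and repeat in a motion-matched subset, adjusting for site, age and sex. Bootstrap participants to test the pipeline difference, since each d is uncertain by roughly ±0.23. If it stays unclear, run one or two sites' raw scans through your pipeline.

For the talk, show all three estimates with intervals and say, "The direction was consistent, but the size depended on preprocessing, and motion remains a possible contributor."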